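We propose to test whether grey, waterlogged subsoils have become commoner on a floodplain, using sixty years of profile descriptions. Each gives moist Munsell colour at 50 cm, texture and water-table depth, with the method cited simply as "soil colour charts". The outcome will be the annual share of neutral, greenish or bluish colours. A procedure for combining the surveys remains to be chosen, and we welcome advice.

Moisture alters soil colour, but these descriptions all refer to moist samples. My concern is that the reference comes in separable parts. People lacking one part tend to record the nearest match they have, so its later arrival resembles a change in nature.

Here the gley pages may have been absent from older books. Greenish soils would have received ordinary hues, exaggerating the spread of waterlogging.

This is only a suspicion, borrowed from water colour. The Forel-Ule scale joins Forel (1-11) and Ule (12-21) sets, and some older surveys probably used only the first, creating false browning. There, one checks each year's turbid samples for classes of 12 or more and excludes apparently capped periods.

Please do likewise. For each year, multiply the number of profiles with shallow water tables by the share of comparable profiles given gley-page colours in surveys known to have those pages. Where many are expected and almost none appear, exclude the whole period, even if no change of charts is recorded.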